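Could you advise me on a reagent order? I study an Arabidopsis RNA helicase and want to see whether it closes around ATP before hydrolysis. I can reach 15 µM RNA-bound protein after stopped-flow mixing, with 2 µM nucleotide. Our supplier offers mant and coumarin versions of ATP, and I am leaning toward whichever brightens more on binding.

Order both diphosphates first and measure their Kd values with your RNA-bound protein. Product that escapes loses its brightness, and that drop can erase the small rise from closure.

Choose a Kd well below 15 µM. The fraction retained is about 15/(15 + Kd), so 1.5 µM keeps roughly 90% bound. Check that the matching triphosphate binds quickly and is cleaved.

If closure limits cleavage, their rates will match. To order them, run ATPγS bearing the same dye and verify that it stays essentially intact. A remaining slow phase supports closure coming first.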